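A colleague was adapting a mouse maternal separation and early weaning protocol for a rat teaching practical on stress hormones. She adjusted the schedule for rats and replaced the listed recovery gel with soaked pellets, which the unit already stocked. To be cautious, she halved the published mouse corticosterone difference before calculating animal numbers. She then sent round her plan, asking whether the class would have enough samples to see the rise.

Halving assumes that some of the effect survives the food change. In mice, it may not: moistened chow leaves weight and resting corticosterone near control values, while low-protein, vitamin-free gel alone produces lighter pups with higher levels. Part of the published difference may thus be malnutrition. Whether rats behave likewise is uncertain. She should drop the borrowed number and compare several separated, pellet-fed litters with several normally reared litters. If their means barely differ, the practical needs another outcome, such as stress reactivity, because a larger class set will not help.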